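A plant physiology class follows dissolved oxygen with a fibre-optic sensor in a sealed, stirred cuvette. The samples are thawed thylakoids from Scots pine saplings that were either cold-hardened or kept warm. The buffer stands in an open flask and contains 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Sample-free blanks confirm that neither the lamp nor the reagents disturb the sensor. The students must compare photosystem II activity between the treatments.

**Question 1. Why is it insufficient to illuminate the samples and subtract their dark slopes?**

An optical sensor reads net oxygen, just as an electrode does. In aerated buffer, pine thylakoids carry out light-dependent uptake despite the acceptors, and dark slopes omit it. Hardening increases this uptake, so the treatment appears more inhibitory than it is.

**Question 2. How should each cuvette be prepared?**

Bubble nitrogen through the buffer in the closed cuvette until the reading is zero, depriving the uptake of its substrate. Add thylakoids in darkness and continue until zero returns, because the addition admits oxygen. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds.

**Question 3. What should be reported and checked?**

Take an early linear slope, before evolved oxygen sustains much uptake, and correct it for drift. Slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives net µmol O₂/mg chlorophyll/hour. Give the net 60-second yield as well. Evidence for purging is limited and electrode-based, so run paired aliquots in air. Lower or falling traces there indicate interference.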